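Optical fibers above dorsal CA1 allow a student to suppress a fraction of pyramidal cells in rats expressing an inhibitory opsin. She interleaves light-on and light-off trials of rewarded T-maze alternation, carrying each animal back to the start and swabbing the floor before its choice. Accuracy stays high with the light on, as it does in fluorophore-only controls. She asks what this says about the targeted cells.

**1. Does high accuracy show that the cells are uninvolved?**

It does not. Incomplete optical silencing may leave rats able to recognize the visited arm by sight or touch, however thoroughly it is swabbed.

**2. How can she make those cues useless?**

She can form her T from a four-armed maze and give it unpredictable quarter-turns or half-turns between runs. The start, blocked position, and correct goal remain defined by the room.

**3. When should she introduce this?**

She should give at least four laser-free rotation sessions first, so surprise cannot explain errors, then test opsin by light in both versions.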